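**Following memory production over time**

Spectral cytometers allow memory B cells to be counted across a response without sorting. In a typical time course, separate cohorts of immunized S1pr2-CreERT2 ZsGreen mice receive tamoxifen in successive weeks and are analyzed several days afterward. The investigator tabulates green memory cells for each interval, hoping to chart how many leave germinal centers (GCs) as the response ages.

A curve drawn straight from this table could overstate GC output about twofold, at late points as well as early ones. Throughout the response, the driver also marks activated B cells that form memory outside GCs. Spending extra channels on familiar markers introduces other errors. A switched-isotype requirement omits around half of true GC progeny, whereas an antigen-binding requirement can tilt the count toward GC-independent cells.

The useful extra channel records proliferation. Introduce Vav-tTA and Col1a1-tetO-H2B-mCherry, and start each cohort on doxycycline three days before its tamoxifen dose. Synthesis of mCherry then ceases, and successive divisions dilute it. Analyze three to ten days after tamoxifen. Using each animal's follicular and GC cells as upper and lower references, plot only the green memory cells with low mCherry, which reflects four or more divisions.

The curve remains an estimate, because vigorous extrafollicular growth also erases the signal. Not all laboratories obtain the same results, so verify at every interval that GC cells are nearly all low and that low memory expresses more CD80 and PD-L2 than high memory.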